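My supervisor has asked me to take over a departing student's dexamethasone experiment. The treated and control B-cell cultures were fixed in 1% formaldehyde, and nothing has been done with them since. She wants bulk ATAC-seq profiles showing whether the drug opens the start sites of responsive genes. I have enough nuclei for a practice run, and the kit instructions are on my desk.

These nuclei are crosslinked, so I should question the customary 37 °C. Thirty minutes of tagmentation at 55 °C ought to make start-site enrichment about half again as high, even though it would harm native samples. I can accept slightly poorer enhancer coverage and buy extra reads to offset the additional mitochondrial DNA.

With little evidence to go on for our cells, I will practise at both temperatures and compare the aggregate start-site peak relative to coverage 2 kb away. If the hotter reaction wins, every treated and control sample gets it.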